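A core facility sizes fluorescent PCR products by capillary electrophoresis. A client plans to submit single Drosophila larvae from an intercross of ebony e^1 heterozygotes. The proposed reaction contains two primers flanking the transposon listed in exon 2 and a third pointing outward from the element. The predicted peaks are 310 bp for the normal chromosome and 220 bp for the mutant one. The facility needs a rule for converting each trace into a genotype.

Most people would call 310 alone wild type, 220 alone mutant, and both peaks heterozygous. To see what this assumes, let W be the set of peaks from a normal chromosome and M the set from a mutant one. The three genotypes produce W, W together with M, and M. They are distinguishable only if each chromosome contributes a peak that the other lacks.

However, e^1 can yield a wild-type-sized product across its annotated insertion. If M is just 310, all traces match, and 1/2 + 1/4 = 3/4 of larvae are miscalled. If M contains both 310 and 220, homozygotes match heterozygotes. Precise sizing cannot restore the missing distinction.

M must therefore be measured. Reports are mixed, so run the flanking pair on dark homozygous adults from the client's stock, and reject the design if 310 appears.

Where any loss-of-function allele will serve, use e^11, a deletion of about 500 bp with no detectable protein. Map it and flank it, so that W = L and M ≈ L − 500. Confirm both peaks in known heterozygotes.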